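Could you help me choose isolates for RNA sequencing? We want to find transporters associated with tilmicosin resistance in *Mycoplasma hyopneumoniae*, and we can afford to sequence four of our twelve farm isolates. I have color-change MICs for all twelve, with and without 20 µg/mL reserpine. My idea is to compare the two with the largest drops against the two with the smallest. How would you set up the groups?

Redo the ranking at 5 µg/mL reserpine before buying libraries. Your dose is customary elsewhere, but it suppresses *M. hyopneumoniae* growth and therefore the acidification you score. Your groups could simply differ in reserpine tolerance. The lower dose can leave growth intact while still giving shifts of a few hundredfold.

1. Check tolerance in parallel, since it is not established for farm isolates. Inoculate antibiotic-free broth at roughly 10⁶ CFU/mL with 0, 5, 10 or 20 µg/mL reserpine and constant DMSO. Reject any dose that turns late, testing below 5 if necessary.
2. Verify the highest passing dose by plating on drug-free agar every 24 hours for 96 hours. Treated and control curves should coincide.
3. At that dose, rank isolates by MIC alone divided by MIC with reserpine. Responders need a reproducible ratio of four or more.
4. Sequence 23S rRNA domain V, because target mutations can keep shifts small despite efflux.
5. Compare responders with nonresponders in replicate cultures, matching 23S genotype where possible.

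Treat any overexpressed ABC or MATE transporter as a candidate only, because expression is correlative.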